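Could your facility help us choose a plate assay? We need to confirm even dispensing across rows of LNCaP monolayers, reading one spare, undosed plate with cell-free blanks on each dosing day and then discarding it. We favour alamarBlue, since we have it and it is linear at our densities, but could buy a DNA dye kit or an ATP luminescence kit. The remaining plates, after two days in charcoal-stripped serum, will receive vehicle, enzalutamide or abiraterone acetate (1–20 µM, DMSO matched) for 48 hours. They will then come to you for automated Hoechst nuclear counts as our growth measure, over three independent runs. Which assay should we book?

The cells on the spare plate are dispensed with the rest, settle, and wait until dosing day. They then receive a reagent, sit in the incubator, are read and are thrown away. They never meet enzalutamide, abiraterone acetate or DMSO, so any effect of those compounds on resazurin reduction or fluorescence cannot reach this measurement. Nor can the reagent affect the growth result, because the cells that go on to Hoechst counting are on other plates.

If the spare plate shares the two days in charcoal-stripped serum, its cells will slow down and may reduce less dye per cell. That would matter if you were comparing media or treatments, but every row here has the same history, and you are comparing rows within one plate. A general shift in metabolism moves them all together, and differences between dosing days drop out for the same reason. Your cell-free blanks account for background from the medium, while the linearity you have established means that a row with fewer cells should give proportionately less signal. Evaporation or uneven warming could nudge the outer wells, but an ATP reading is also sensitive to temperature, and a perimeter effect generally looks different from a dispenser delivering too little along a row.

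Handling is where the choice could matter, since LNCaP cells attach loosely and lift easily when medium is removed or wells are washed. AlamarBlue goes straight into the existing medium, leaving little opportunity to create the unevenness you are trying to detect. A DNA dye would be less dependent on metabolism, but that offers little among identically treated cells, and some formats require aspiration. ATP luminescence is quick and sensitive, but you already have a usable signal at these densities. Either purchase would also mean establishing a new linear range to answer the same question.

Book alamarBlue and run the spare plates as you have described.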